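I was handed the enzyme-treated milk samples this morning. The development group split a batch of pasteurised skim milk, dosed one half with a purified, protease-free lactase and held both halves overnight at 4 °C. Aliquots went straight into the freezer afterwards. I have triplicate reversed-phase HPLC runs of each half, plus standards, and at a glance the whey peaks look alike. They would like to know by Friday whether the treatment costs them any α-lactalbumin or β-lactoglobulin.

Can I take similar peaks at face value after an enzyme step? I could not if this were transglutaminase. That enzyme joins proteins together, and the products probably end up under the whey peaks, making up for lost monomer or even enlarging the signal. I would then want a gel before saying anything about survival.

But this milk received lactase, which splits lactose into glucose and galactose. It does not cross-link proteins, and the samples stayed cold throughout. There is no source of new protein polymers here, so our ordinary comparison will answer the question.

I will check the standards, integrate both sets with the same baseline rules and turn the areas into concentrations. For each protein, I will divide the mean for the lactase half by the mean for the undosed half, then compare the departure from one with our established repeatability. If it falls inside that range, I will write that no loss was detected in this batch and state how small a loss we could have seen. The runs I already have are enough.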